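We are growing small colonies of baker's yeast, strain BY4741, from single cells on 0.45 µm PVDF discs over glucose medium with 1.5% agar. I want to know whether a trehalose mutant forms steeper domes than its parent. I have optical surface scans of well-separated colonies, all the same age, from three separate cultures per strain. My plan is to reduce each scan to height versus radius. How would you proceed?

Your plan is sound, and you can use the existing scans. The concern with colonies on membranes applies to swimmers such as flagellated E. coli. They remain mobile on the disc even over firm agar and grow into unpredictable, off-centre shapes, which is why shape assays on them use a flagellin deletion. Baker's yeast has no flagella and does not swim, so there is no such movement to eliminate.

Level each scan using the bare disc as zero, and find the middle of the footprint. Set aside any colony that is damaged or touches a neighbour, applying the same rule to both strains. Confirm that the rest are round, as you would for any radial analysis, then bin the surface points by distance from the middle and take the mean height in each bin.

Since your question is steepness, plot the gradient along each curve as well as peak height and width. Treat each culture as one replicate, and judge the strain difference against the spread between cultures.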